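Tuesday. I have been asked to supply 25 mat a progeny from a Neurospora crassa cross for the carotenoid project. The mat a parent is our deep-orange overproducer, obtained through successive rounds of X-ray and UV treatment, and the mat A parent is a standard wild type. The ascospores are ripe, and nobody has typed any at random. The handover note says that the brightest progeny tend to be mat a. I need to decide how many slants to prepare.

A quick answer of 50 slants could leave me with only a dozen useful strains. It treats the ratio at meiosis as the ratio among living cultures. After all that irradiation, the orange parent may carry translocations or harmful mutations, and if spores inheriting the region around mat a die more often, picking blindly will not bring them back.

The handover note tempts me to expect more than half, but it describes bright progeny only. Mat a could be commoner among bright cultures than pale ones and still be a minority in both. I need its frequency in the whole viable population, and I have no evidence yet about the size or direction of any skew.

First I will check the stock records for known rearrangements. Then I will heat-activate some ascospores, spread them thinly and pick every germling from each plate I use, allowing time for the slow ones. I will type 80 established cultures, regardless of colour, against fertile testers of both mating types. That gives me the fraction p and my establishment rate. If the schedule rules out a pilot, I will budget pessimistically and keep spare spores.

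The average requirement is 25/p cultures. For about 95% assurance, I want the smallest n with np − 1.645√(np(1−p)) ≥ 24.5.

Suppose p comes out at 0.25. I would then need 100 cultures on average and 131 for assurance. With a pilot that small, the lower confidence limit would be about 0.17, which raises the cautious figure to 195. If three quarters of germlings establish, I would prepare 260 slants.

I will pick and type the main batch in the same way, then compare its mat a fraction and binomial interval with my planning value. That overall fraction goes in the next handover note.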